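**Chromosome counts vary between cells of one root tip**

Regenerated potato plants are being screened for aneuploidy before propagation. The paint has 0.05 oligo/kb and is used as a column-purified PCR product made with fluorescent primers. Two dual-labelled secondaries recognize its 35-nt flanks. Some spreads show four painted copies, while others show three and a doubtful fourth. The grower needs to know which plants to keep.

Such images arise when few probes bind each chromosome and each carries little dye. Both PCR strands hybridize, displaying four distinct flanks between them. Two secondaries leave half of these vacant, so a dim copy can be scored as lost.

**Fix.** Use both flank sequences and both reverse complements as secondaries. This lifts the theoretical maximum from three dyes per strand to five, and annealing between secondaries does not erase the benefit.

Make all four as 33-mers, omitting the 2 nt nearest the genomic segment, with the primer fluorophore on both ends. Add about 1 µL of a 10 µM premix and 1 µL of probe to standard hybridization mix, for 18–20 µL altogether. Denature them together, hybridize to the denatured slide overnight at 37°C, and wash.

**Check.** The method has had little testing across species. On a known tetraploid, confirm at fixed exposure that brightness increases from zero to two to four secondaries. Reject plants only after that control consistently shows four copies.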